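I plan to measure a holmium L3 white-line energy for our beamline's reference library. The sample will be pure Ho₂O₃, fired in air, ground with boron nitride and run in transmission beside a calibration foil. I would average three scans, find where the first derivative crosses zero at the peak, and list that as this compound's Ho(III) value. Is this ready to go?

Best answer: You are attributing one peak to one species, so it is fair to ask whether anything else could lie under it. Related forms with almost equal energies get recorded as a single form.

That happens with holmium tris-cyclopentadienyl complexes, where the 4f¹⁰5d¹ divalent ion peaks only about 0.5 eV below its precursor and looks oxidized even when intact. People distinguish those by a second-derivative minimum near 8073 eV, which disappears on reduction.

But the confusion requires that both oxidation states could be in the holder. Making Ho(II) takes a powerful reductant and rigorous exclusion of air. Your oxide will have been fired in air, so its holmium is trivalent and there is no second form to mistake for it. Run your three scans, calibrate against the foil, and list the maximum as planned.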